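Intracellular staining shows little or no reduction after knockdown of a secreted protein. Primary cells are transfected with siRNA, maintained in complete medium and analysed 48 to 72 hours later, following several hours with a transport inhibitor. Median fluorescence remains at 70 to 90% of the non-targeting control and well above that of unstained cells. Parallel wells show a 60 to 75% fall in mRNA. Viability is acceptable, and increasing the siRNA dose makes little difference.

My best bet is that much of your signal is background, which hides a real knockdown. Unstained cells do not account for antibody sticking inside fixed cells. If background contributes 70 of 100 fluorescence units, even a 70% loss of protein leaves a reading of 79.

The quickest check is an ELISA on the supernatant. Wash the cells at 48 to 72 hours, collect into fresh medium without transport inhibitor for 6 to 24 hours, and normalize to viable cell number, including a medium-only blank. If secretion falls with the mRNA, the knockdown works.

I would consider these causes, in order:

- Nonspecific staining may be setting a high floor. Titrate the antibody against knockout cells or a similar non-expressing population, block Fc receptors, add 2 to 5% serum to the permeabilization buffer, and exclude dead cells with a fixable dye. If negative cells remain bright, change clone.
- The antibody may be detecting stored or captured protein. Compare cells with and without inhibitor, since the increase reflects new synthesis and should shrink after knockdown. Your stain also detects surface-bound protein, which the inhibitor does not remove. If your protein binds receptors or heparan sulfate, stain an aliquot intact and cold before fixing, and subtract this from the total, each corrected for its own background, for a rough estimate of internal signal. For a stable store, extend to 96 or 120 hours. If the protein is present in serum or supplements, try 24 to 48 hours in medium lacking it.
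- The remaining mRNA may support substantial production, especially if some cells escape transfection. Secretion would then stay high too. Look for a bright population alongside a dim one, and try two independent siRNAs or electroporation, since more of the same siRNA has not helped.

For the next run, stain control and knockdown cells with and without inhibitor, alongside your biological negative, and collect supernatants from parallel wells. If the inhibitor adds nothing in control cells, compare brefeldin A with monensin for four to six hours, as proteins respond differently.

Should staining remain uninformative, use secretion as your readout, or a western blot to separate the target from cross-reacting proteins by size.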